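Any control that imitates the treatment, even weakly, makes the treatment look smaller.

In migration assays, immune cells given equal attractant inside and outside a collagen droplet should have no preferred direction. They can nevertheless creep outward, possibly because collagen holds some attractant and leaves a gradient. Deducting that movement discards real response.

In RNA splicing assays, a supposedly neutral stretch of sequence can harbor a signal that represses a splice site. True repressors then score as inactive, and inactive sequences as enhancers. In each case, the chosen zero is already a response.

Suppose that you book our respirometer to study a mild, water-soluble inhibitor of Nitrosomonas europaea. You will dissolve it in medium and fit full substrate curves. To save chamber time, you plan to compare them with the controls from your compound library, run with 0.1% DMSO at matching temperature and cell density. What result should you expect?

Expect that inhibition may be understated. Your library controls correspond to the uniform droplet and the neutral sequence, and any slowing by their solvent comes off your compound's score. A useful inhibitor could be dropped.

DMSO at 0.1% can depress both apparent Km and Vmax by about 10% to a third, by an unknown mechanism, with Nitrosospira multiformis seemingly more vulnerable than your species. Healthy growth and clean fits don't exclude this. Experience varies among laboratories, so we ask you to test it.

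Book time for four independent cultures, each run with and without DMSO. Examine each constant separately, since Vmax/Km may barely move. Reuse library controls only if the 95% intervals for both paired ratios fall within your chosen tolerance. Otherwise, use solvent-free curves.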